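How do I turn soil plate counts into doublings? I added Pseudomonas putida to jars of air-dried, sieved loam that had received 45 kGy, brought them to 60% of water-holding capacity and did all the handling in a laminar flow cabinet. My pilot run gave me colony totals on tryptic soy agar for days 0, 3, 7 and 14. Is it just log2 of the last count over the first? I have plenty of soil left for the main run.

The usual practice is to trust the dose and call every colony P. putida, but irradiated soil is not necessarily sterile. Drying generally increases radiation tolerance, and organisms such as Deinococcus can survive doses like yours. Your cabinet does nothing about cells already in the loam. Once wetted, they can feed on dead biomass, and it takes only twenty doublings to increase a millionfold. They may both inflate your totals and hold back your strain.

For the main run, do the following, giving priority to steps 3 and 5.

1. Wet some of the batch, incubate it and plate it periodically. Keep the plates for at least a week, since survivors may grow slowly.
2. If colonies appear, autoclave the soil in its final containers within a few days of inoculation and test again. Start with 20 minutes at 123°C for about 50 g of moist soil per 500 mL bottle. Treat every container, because heating changes the chemistry.
3. Carry replicate uninoculated jars through identical wetting, incubation and handling. Plate them on every sampling day, including the last, and give the detection limit.
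4. Add washed cells to the other jars, measure day-zero recovery and sample until counts level off.
5. Check representatives of each colony type by strain-specific PCR. If your strain has a resistance marker, you can instead plate in parallel on selective agar, provided control soil yields nothing on it.
6. Calculate net doublings as log2(fN/N0), where N is the total, f is the confirmed fraction and N0 is the day-zero inoculant count. Express counts per gram of dry soil.

With blank controls and confirmed colonies, your original formula is fine. Nobody can tell from the dose alone whether your pilot was affected, and evidence on how often this happens is thin. Identify colonies from any saved plates and incubate leftover loam uninoculated for 14 days to find out.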